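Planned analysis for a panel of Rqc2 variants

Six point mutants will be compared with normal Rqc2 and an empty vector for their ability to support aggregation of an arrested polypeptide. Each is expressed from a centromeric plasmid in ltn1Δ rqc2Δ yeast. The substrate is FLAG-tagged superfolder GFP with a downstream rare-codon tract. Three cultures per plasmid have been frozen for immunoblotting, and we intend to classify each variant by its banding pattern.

Aggregates appear on these blots only if stalled chains survive long enough to gain CAT tails and accumulate. Where Ltn1 is present, that requires removing lysines from a carrier that tolerates the change, such as Protein A ZZ on a ribozyme-cut transcript, since lysine-free GFP is too scarce to be dependable. These cells are all ltn1Δ, so the unmodified substrate is appropriate and the standard analysis applies.

We will lyse the pellets, clarify for five minutes at around 1,000 g, and boil equal protein amounts in SDS. Complete gels, stacks included, will be transferred and probed for FLAG. A second blot will verify expression of each Rqc2 variant.

Normal Rqc2 must produce both a tailed smear near the monomer and a far slower aggregate smear, while the empty vector must produce neither. Each mutant will receive separate loading-corrected scores for the two regions. We will classify it as supporting both, tails only or neither, provided its three cultures agree. Tails alone will not be counted as aggregation.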